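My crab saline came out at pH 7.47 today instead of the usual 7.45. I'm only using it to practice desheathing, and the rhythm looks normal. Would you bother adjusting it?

No, I'd use it as it is. A difference of 0.02 is within ordinary meter and calibration error, and 7.47 sits comfortably in the usual range of about 7.4 to 7.5 for crab saline. It would be fine for real recordings too.

For future batches, measure pH at a consistent temperature, especially if yours is Tris buffered, since Tris shifts by about 0.03 units per degree Celsius. A slightly cooler bottle could explain today's whole difference.

While you practice, just swap in chilled saline every 10 to 15 minutes, because the dish warms quickly under the lamp.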